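I would have taken dark fly neurons to mean no recombination. Yet a fluorescent recombination reporter inserted within a native gene can stay dark despite receiving its activator and recombinase, possibly because the cell silences it along with that gene. Counting glowing cells could therefore undercount the event.

My other reading was on mild Newcastle disease vaccine vectors, which are counted by the damage they do to cultured cells. Some cell lines get infected but hardly change, so the count comes out low. In each case, the thing being tested has to cooperate in making the signal.

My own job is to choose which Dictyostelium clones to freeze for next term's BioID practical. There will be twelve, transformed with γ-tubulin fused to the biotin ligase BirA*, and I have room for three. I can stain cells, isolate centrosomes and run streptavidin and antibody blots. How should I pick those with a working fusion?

Any band I choose will depend on the protein receiving the label as well as on the enzyme, and an unresponsive recipient makes real activity look absent. The fusion's own band could be my undamaged cell line or dark neuron. Selecting on it, I might throw away good clones.

The analogies can't tell me which protein is unresponsive, but here that is known. This fusion labels itself weakly and the scaffolds CDK5RAP2 and CP148 strongly, so ability to take up biotin can count for more than being attached to the ligase.

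I'll keep clones whose fusion reaches the centrosome and labels those scaffolds above a ligase-only control. If the class later misses an expected partner, we'll make that partner the bait, and read weak self-labeling with strong neighbor labeling as a probable poor substrate.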